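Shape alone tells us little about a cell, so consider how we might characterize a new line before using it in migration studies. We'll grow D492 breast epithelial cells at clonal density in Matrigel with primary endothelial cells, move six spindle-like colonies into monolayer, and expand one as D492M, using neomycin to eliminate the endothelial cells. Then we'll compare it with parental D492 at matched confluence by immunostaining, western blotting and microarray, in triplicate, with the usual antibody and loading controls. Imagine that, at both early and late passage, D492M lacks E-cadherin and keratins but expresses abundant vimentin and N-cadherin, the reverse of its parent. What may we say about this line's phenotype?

The first thing I'd consider is whose cells you have expanded. Endothelial cells also lack E-cadherin and most keratins while expressing vimentin and N-cadherin, so survivors from the gel could imitate this profile. That puts some weight on the neomycin step, assuming you mean the usual G418 selection. D492 carries neomycin resistance from its immortalisation construct, whereas primary endothelial cells and any accompanying fibroblasts do not. To mislead you, those cells would have to survive selection, displace an immortal line and keep growing to late passage. That is very unlikely, and an STR match to D492 would document the origin.

Next, could the handling itself produce the markers? Plastic, serum and sparse growth can raise vimentin in breast epithelial cells, aminoglycosides can stress them, and trypsin cleaves surface E-cadherin. However, the parent is also grown in monolayer at matched confluence and keeps the opposite profile. Trypsin would not remove intracellular keratins or their transcripts, and passing drug stress would hardly sustain a complete reciprocal switch across many passages. These effects are far too small or brief to explain your result.

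Finally, you expanded one colony, which may have come from a rare pre-existing variant. That limits claims about how the state arose or how typical it is of spindle colonies, but it doesn't alter the description of this line.

You may say that D492M is a D492 derivative with a mesenchymal marker phenotype, stable over the passages tested, showing the loss of epithelial markers and the E- to N-cadherin switch characteristic of epithelial-to-mesenchymal transition. Together with its parent, it makes a reasonable pair for your migration studies, which will establish whether it is also more motile or invasive.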